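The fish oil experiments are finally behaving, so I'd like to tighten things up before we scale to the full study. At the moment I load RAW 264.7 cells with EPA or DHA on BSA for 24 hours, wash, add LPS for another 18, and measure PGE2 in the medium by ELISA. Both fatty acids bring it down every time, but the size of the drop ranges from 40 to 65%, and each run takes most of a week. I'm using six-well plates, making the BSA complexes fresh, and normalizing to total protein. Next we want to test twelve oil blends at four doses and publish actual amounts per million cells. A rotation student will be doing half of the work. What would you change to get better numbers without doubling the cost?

I would move to 96-well plates and spend the savings on LC-MS/MS with a PGE2-d4 internal standard, since you want actual amounts. ELISA can overestimate PGE2 from activated macrophages, probably by detecting other cyclooxygenase products. EPA also generates PGE3, which cross-reacts with many PGE2 antibodies and could distort both your amounts and your ranking of blends. Not every kit reads high, so first run vehicle, EPA, DHA and a few blend samples by both methods. If they disagree, use ELISA as a relative prostaglandin screen and mass spectrometry for the published values. Avoid a single correction factor, because each oil can change the lipid mixture.

Start with about 20,000 cells per well in 100 to 200 µL, avoiding edge wells. Run triplicates, pool them for ELISA, snap-freeze a cell-free aliquot for mass spectrometry, and do three independent experiments. Put BSA vehicle with and without LPS, plus a reference DHA dose, on every plate. Count Hoechst-stained nuclei at harvest to get amounts per million cells, and check viability at the top dose.

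To reduce variation, make one batch of complexes at a fixed ratio, around 3:1 fatty acid to BSA, and store single-use aliquots under nitrogen at minus 80°C. Keep to one serum lot, one LPS lot and a narrow passage range. Triglyceride or ethyl ester oils need hydrolyzing first to load comparably on BSA.

Pilot a six-hour LPS stimulation, which could save a day if the inhibition holds. Have the student match your reference result, then split the work by complete replicates so that operator is never confounded with blend.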